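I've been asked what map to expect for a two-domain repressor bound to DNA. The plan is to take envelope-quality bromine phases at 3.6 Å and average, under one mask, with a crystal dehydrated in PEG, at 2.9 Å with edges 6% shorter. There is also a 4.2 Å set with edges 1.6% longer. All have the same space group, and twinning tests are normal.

Twinning would be the first worry, but the tests dispose of that.

What bothers me is treating an assembly as one solid piece across a large change in its surroundings. If its components rearrange, any overall fit leaves some of them out of register, and combining the images washes those out.

Here either domain could pivot, or the DNA could bend, as the lattice contracts. So I suspect a map no better than the first, perhaps worse, which we could misread as a disordered complex. Internal motion is only the probable cause of such failures in multidomain proteins, and I'm extrapolating to a complex.

I'll propose the 4.2 Å set as first partner, since closeness of cell should outweigh resolution while our mask is crude. I'll density-modify, mask around tentative helices and the duplex, and refine from a near-identity operator. Success should look like connected secondary structure, with side chains unlikely. Then I'll use each domain's improved density as its own molecular-replacement probe in the 2.9 Å data. Their relative positions should test my suspicion and provide starting phases for that crystal.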